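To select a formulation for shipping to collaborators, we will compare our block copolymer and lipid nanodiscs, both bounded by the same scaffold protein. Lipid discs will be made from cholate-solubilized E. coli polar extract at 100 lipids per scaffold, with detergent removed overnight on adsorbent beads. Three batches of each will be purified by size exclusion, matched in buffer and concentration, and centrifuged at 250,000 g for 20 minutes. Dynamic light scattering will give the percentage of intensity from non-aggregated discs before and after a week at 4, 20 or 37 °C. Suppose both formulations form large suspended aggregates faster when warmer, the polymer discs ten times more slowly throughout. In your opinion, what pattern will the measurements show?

Let's write down what the instrument reports: scattering from intact discs divided by scattering from discs plus aggregates. Polymer and lipid have different refractive index increments, so matching concentration does not match brightness. However, each sample's aggregates are made from its own discs, so that contrast largely cancels within the percentage. Aggregate size does not cancel, but to reverse the ranking, polymer aggregates would have to scatter over ten times more per unit mass. That is possible with very different sizes, but nothing here suggests it, and the extra scattering per unit mass levels off once aggregates become large.

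Next, we might worry about unequal starting material, since the lipid preparation could contain vesicles or residual cholate. Bead treatment and size exclusion should remove most of both, and the initial spin clears large particles while leaving most discs in solution. Our day-zero readings will show any remaining offset. We should not spin again after storage, because that would remove what we want to measure.

Finally, the scale is nonlinear. As a rough illustration, suppose aggregates scatter a hundred times more per unit mass than discs. With 1% of the lipid discs aggregated, we would read about 50% non-aggregated intensity, while 0.1% of the polymer discs would give about 91%. At 10% and 1%, we would read about 8% and 50%. Both readings approach zero only if even the polymer aggregates substantially, so this mainly changes the size of the gap.

We should see both formulations start near 100% and decline over the week, least at 4 °C and most at 37 °C. Polymer discs should retain the higher percentage at each temperature, although the difference may be slight at 4 °C if neither changes much. The percentages will not differ by a fixed factor of ten or equal mass fractions, but they should correctly favour shipping the polymer discs, preferably cold.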